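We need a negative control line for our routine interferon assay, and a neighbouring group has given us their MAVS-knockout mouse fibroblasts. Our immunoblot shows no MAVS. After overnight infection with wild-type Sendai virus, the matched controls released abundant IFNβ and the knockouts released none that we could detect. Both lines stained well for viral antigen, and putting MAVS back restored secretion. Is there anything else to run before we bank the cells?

You can bank them now. Wild-type Sendai becomes a concern when a knockout makes normal interferon and someone concludes that the protein is dispensable, because partial or branch-specific roles can stay hidden. Other stimuli and separate NF-κB and IRF7 readouts are then needed. Your line shows a complete, rescuable loss despite being infected, just as expected for a core adaptor, so nothing has been masked. Freeze low-passage vials after your usual mycoplasma test, record the virus lot, dose and harvest time, and include the matched controls in each assay.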